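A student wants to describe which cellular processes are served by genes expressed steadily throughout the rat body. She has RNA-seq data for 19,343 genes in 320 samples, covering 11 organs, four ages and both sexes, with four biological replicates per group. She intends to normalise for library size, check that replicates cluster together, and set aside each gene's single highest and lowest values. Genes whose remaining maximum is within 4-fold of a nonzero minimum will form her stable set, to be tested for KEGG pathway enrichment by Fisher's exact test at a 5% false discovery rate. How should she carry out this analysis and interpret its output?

If this analysis misled despite tidy replicate clustering, the likeliest culprit would be an error that replicates share. Library-size scaling is one candidate: a few abundant transcripts take up many reads in liver and muscle, depressing every other gene's apparent expression. A roughly twofold shift is plausible and would shrink the stable set. However, it affects genes across pathways, so it is more likely to lose members than invent unrelated functions. TMM or median-of-ratios scaling reduces it.

The arbitrary cutoff and trimming could also shape the result. Yet removing two of 320 values cannot conceal organ specificity, since each organ contributes at least 16 samples. Moving the cutoff will change membership considerably, but overturning the leading pathways would require newly admitted genes to have quite different functions. That is unlikely, because core cellular machinery comprises large groups of broadly expressed genes.

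Finally, counting noise and the nonzero minimum favour abundant genes. This could inflate enrichment, although much of that abundance is a real feature of housekeeping genes.

She should proceed, using composition-aware scaling and testing against KEGG-annotated genes detected well enough to have qualified, with Benjamini-Hochberg correction. Repeating at threefold and fivefold will show which marginal hits depend on the cutoff. The likely leaders are protein turnover, RNA processing, translation and intracellular trafficking. Any neurodegenerative disease labels probably reflect shared proteasomal or mitochondrial genes. The output describes basic maintenance processes overrepresented among genes with steady relative expression, without implying constant transcript numbers per cell.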